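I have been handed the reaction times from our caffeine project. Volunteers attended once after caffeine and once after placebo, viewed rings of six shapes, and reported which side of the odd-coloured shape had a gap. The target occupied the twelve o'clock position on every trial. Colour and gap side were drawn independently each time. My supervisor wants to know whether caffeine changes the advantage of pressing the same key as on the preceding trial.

The standard analysis compares each trial with the one before, and its weakness is that it ignores older responses. That matters when targets move and someone concludes that priming stays at one location. A benefit missing elsewhere at lag one may still turn up there from two or more trials back.

Could that affect me? Our target was always at twelve o'clock, so the distance between targets is zero at every lag. There is no different-position benefit to overlook. Complete, absent and distance-graded transfer would all make identical predictions, so fitting them would tell me nothing. Gap sides were also drawn independently, which means older matches should balance across my repeat and switch trials.

I will do the standard analysis, then. I will label repeats and switches in the intact sequence, drop block openers, errors and trials following errors, and calculate mean switch time minus mean repeat time for each person and session. A paired comparison of caffeine with placebo, with its confidence interval, answers my supervisor's question.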